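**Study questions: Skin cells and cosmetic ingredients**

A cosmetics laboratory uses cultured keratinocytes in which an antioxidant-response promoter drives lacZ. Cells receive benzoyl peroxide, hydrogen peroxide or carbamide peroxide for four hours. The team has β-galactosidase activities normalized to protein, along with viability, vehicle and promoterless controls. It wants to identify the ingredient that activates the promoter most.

**1. Why might activity ratios pick the wrong ingredient?**

Oxidants can disable the reporter enzyme to differing degrees, masking induction while all those controls look normal.

**2. What should the team compare instead?**

It should compare lacZ and native target mRNA by quantitative RT-PCR, normalized to an unaffected transcript.

**3. When is activity trustworthy?**

Each dose must pass two four-hour tests. Lysate from untreated reporter cells must keep as much activity with the ingredient as with vehicle. Treated cells expressing lacZ constitutively must lose no activity relative to their lacZ mRNA.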